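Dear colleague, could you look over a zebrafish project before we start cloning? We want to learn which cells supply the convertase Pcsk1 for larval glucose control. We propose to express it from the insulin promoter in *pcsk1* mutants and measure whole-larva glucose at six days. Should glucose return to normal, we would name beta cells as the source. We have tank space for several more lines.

Use that space for lines aimed at gut and skeletal muscle. Normal glucose in your beta-cell line would show that the transgene suffices, but would leave open whether expression elsewhere does equally well.

That happens with the worm convertase EGL-3 in one dauer assay, where even a transgene aimed at a tissue that normally lacks the enzyme helps. Its mechanism remains unresolved, and results are mixed across laboratories, with strictly cell-restricted rescue a routine outcome. For fish, regard it as a possibility to test.

Give each construct a co-transcribed fluorescent reporter and establish two or three expressing lines. Measure glucose in transgenic mutants against non-transgenic mutant clutchmates, which are your negative controls. Rescue from beta cells alone makes them the leading candidate. Rescue from additional constructs makes those sufficient too, without demonstrating secretion, since faint leak into beta cells could escape the reporter.

I would then try removing native *pcsk1* from each candidate tissue, alongside single-copy rescue. That is a reasonable first attempt, though redundant sources could blunt it. Budget for the beta-cell knockout now, and make your source claim conditional on it.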